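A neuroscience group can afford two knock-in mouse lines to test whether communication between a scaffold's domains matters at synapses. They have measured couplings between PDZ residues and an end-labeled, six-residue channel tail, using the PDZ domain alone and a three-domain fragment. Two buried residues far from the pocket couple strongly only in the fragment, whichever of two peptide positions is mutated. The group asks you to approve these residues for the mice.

Question 1. What must be measured before you approve them?

Answer. Repeat both residues' cycles, plus near-zero controls, in both constructs with a longer stretch of the native tail. The mice are meant to test an effect of neighboring domains, but the present couplings may depend on the minimal labeled ligand. Extension can erase such couplings and bring the maps closer together.

Question 2. Suppose the longer tail binds equally well. Given that two peptide positions already agree, can you skip the cycles?

Answer. No. Affinity can stay steady while couplings change, and both positions were probed in the same short peptide. Evidence on length dependence is sparse, so this scaffold needs its own test.

Question 3. How do the new measurements decide the choice?

Answer. Calculate RT ln[(Kp × Kl)/(Kw × Kpl)] from the protein-mutant, ligand-mutant, wild-type and double-mutant dissociation constants, with negative meaning more than additive weakening. Subtract isolated from fragment values for each tail, propagating replicate errors. Favor residues whose differences persist beyond roughly 0.2–0.3 kcal/mol with both. A difference confined to the short complex may be real, but it poorly justifies a mouse line.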